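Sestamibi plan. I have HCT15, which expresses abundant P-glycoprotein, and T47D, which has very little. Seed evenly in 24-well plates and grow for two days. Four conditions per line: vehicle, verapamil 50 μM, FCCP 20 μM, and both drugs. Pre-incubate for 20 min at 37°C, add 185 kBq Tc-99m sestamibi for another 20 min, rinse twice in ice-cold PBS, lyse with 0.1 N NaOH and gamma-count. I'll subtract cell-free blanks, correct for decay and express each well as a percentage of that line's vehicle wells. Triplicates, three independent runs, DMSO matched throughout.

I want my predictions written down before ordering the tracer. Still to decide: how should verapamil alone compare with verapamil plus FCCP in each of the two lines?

Sestamibi is a lipophilic cation that stays chemically intact as it moves from medium to cytosol and concentrates in polarised mitochondria. P-glycoprotein diverts it back outside. Verapamil blocks that exit, whereas FCCP removes the mitochondrial driving force, leaving mainly plasma membrane-driven uptake and nonspecific binding.

At rinsing, tracer could leak out, but two quick, cold washes should lose little. It could also leave inside detached cells, which matters because counts are per well. However, mimicking a severalfold fall would require losing most of the monolayer. Forty minutes of treatment should depolarise mitochondria well before causing such loss, and a glance under the microscope after rinsing would confirm this. NaOH then releases the retained tracer, blanks account for carryover from plastic, and decay correction handles counting delays.

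Verapamil alone should therefore give clearly higher uptake than verapamil plus FCCP in both lines. In HCT15, verapamil should raise uptake to roughly several times vehicle, and adding FCCP should remove much of that gain. The combination need not fall below 100%, because efflux already keeps the vehicle baseline low. In T47D, verapamil should leave uptake near 100%, while the combination should fall well below that, close to FCCP alone.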